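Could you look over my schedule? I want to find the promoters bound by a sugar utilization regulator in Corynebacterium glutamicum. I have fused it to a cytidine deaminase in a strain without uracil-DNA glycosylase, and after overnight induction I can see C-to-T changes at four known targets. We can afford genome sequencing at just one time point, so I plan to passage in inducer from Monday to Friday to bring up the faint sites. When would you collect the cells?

Most people would choose Friday, since inherited edits ought to pile up. However, editing can peak around the first day and then fall across targets despite continued induction, probably because edited cells are outgrown. Gentle passaging does not guarantee protection.

Dilute fivefold into fresh inducer every 12 hours, and freeze pellets at 12, 24, 48 and 72 hours. Sanger sequence your four promoters, score the most edited base in each, and submit the pellets from the peak. If you cannot run this check, collect at 24 hours, though Corynebacterium's optimum may differ.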